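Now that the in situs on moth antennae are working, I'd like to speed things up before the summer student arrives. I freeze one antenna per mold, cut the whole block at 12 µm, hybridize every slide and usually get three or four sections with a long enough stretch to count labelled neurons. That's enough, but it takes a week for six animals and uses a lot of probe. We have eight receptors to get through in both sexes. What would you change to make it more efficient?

I'd embed several antennae per block and stop hybridizing every slide. Together those should save most of the cutting time and probe.

Cut the flagella into straight 3 to 5 mm lengths, keeping track of region. Thin pieces can freeze tilted or bowed in a mold, so cut a bed of plain OCT flat on the chuck, lock the head angle and mark the chuck's rotation. Lay six antennae side by side, touching the bed throughout, cover with chilled OCT and freeze without melting it. Reseat at the mark and collect from first contact. Short pieces in the cutting plane give more long profiles. Use one antenna per animal, with both sexes in each block and a mapped, asymmetric layout so counts remain traceable. The other antennae make a duplicate block.

Collect several sections per slide and screen them quickly, unstained, with the condenser stopped down. Hybridize only those with long stretches of sensory epithelium, using about 100 µl under a coverslip, or less for a smaller one. Spare slides keep dry at minus 80 °C.

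With few good sections per antenna, eight receptors will still need several blocks or multiplexing. Two colour fluorescent detection halves the runs, provided each probe matches its single label counts. HCR can handle three or four at once, but needs new probes and a check against cuticle autofluorescence, so I'd switch only for a longer project.

Try one pooled block with your best probe now, checking that the signal holds up, especially if the antennae are unfixed. Once it works, cut a stock of slides for the student, since stored blocks lose their alignment.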